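A formulation scientist would naturally expect one standard simulated intestinal fluid to represent a fed gut. But a drug embedded in the polymer HPMCAS-HF can release well at the standard pH of 5.8 and poorly at 5.0, which fed monkeys reportedly reach. The drug probably crystallizes while the polymer stays undissolved.

Likewise, enzymatic tagging of accessible DNA is usually done at 37°C, which suits unfixed nuclei. Fixed nuclei give stronger promoter signal at 55°C, possibly because crosslinks protect them from heat. In both fields, one customary setting misrepresents a material with a different working range.

**Exercise**

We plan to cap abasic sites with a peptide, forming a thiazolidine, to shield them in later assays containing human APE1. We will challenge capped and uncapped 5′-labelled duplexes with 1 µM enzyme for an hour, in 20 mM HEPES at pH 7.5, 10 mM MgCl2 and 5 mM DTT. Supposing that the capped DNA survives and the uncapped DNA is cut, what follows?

**Solution**

A modified material is being judged under conditions established for the unmodified one. Modification can move an optimum, so performance at that point may say little about performance elsewhere.

Capping corresponds to fixation, and the buffer to the tagging temperature. Incision will be underrated, so the cap, like the tablet, will look more dependable than it is. Survival shows protection in this buffer only.

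In fact, although micromolar APE1 barely cuts the adduct here, 20 nM cuts it at pH 6.8 with 0.1 mM MgCl2, with a half-life near 17 minutes. Magnesium matters most, for unknown reasons that neither analogy supplies.

Repeat the challenge in that second buffer, sampling over 40 minutes, with an enzyme-free control. Use a 3′ label too: a product that runs more slowly than the uncapped product shows that APE1 cut with the cap still attached.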